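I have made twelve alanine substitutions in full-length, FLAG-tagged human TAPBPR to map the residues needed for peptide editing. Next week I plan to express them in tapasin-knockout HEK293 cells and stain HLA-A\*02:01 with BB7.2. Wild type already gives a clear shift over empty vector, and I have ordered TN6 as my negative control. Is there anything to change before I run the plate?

Move the whole panel into a chimera consisting of the TAPBPR luminal domain and the HLA-G transmembrane domain. In your current backbone, expect TN6 to rescue broadly as well as wild type, although it cannot bind folded MHC-I. Native TAPBPR resides mainly in the ER and Golgi, where it probably chaperones nascent molecules through more permissive recognition. An alanine that ruins editing could therefore look harmless. The chimera reaches the surface, and its TN6 version loses rescue.

Start with five samples: vector, native wild type, native TN6, chimeric wild type and chimeric TN6. For each backbone, express BB7.2 fluorescence as (mutant − vector)/(wild type − vector). TN6 should be high in the native backbone and about zero in the chimera. That contrast is known from only one overexpression system, so this pilot matters. If chimeric TN6 rescues, you cannot read your plate as editing.

Stain intact and permeabilized cells for luminal TAPBPR to catch expression or trafficking defects, and confirm interesting alanines by peptide exchange with purified ectodomains.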